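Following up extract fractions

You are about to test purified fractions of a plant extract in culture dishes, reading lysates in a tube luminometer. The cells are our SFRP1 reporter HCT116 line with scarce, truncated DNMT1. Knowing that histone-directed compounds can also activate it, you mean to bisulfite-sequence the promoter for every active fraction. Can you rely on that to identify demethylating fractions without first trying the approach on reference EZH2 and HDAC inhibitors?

Yes. Bisulfite sequencing reads methylation itself, so its answer does not depend on what produced the light or how you detected it. A trial with reference inhibitors would tell you whether to expect other kinds of hit, and your plan already allows for them.

1. Treat matched dishes with fraction or vehicle for 72 hours, and divide each harvest between luciferase and DNA preparation. Both readings will then describe the same cells.

2. Use luminescence only to choose samples. Inhibition of EZH2, EED or class I HDACs can brighten this line by about an order of magnitude or more without demethylation, which overlaps the response to DNMT1 inhibitors.

3. Sequence the SFRP1 promoter from each active sample and its vehicle control, with the usual replicates and conversion controls. The vehicle establishes how methylated the promoter is without treatment.

4. Record a fraction as demethylating only if methylation is lower than in vehicle, since expression can rise either way. Log the others as reporter activators, and continue purifying the demethylating ones.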